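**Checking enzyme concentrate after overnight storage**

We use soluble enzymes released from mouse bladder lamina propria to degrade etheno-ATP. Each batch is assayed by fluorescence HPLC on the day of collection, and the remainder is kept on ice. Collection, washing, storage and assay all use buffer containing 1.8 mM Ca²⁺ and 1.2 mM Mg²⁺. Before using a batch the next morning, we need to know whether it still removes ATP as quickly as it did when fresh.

Use the ordinary ATP disappearance assay. Separate ion tests for each step matter when calcium is removed, because EGTA with magnesium can speed this mixture's ATP hydrolysis while blocking its ADP hydrolysis. Here both ions stay constant throughout, and the question concerns only ATP, so a direct comparison is sound.

1. Take the same amount of concentrate that was assayed fresh and bring it to 200 µl in the usual buffer. Equal enzyme input makes the two days comparable.
2. Avoid any further filtration. Extra spins may lower activity, and that loss would be mistaken for storage damage.
3. Prepare a tube without enzyme. It reveals any breakdown products already in the substrate and any that form spontaneously.
4. Warm both tubes to 37°C and add etheno-ATP to 2 µM. A sample that is still cold will start slowly even if it is fully active.
5. Withdraw aliquots every two minutes for the first ten minutes, then at yesterday's later times up to an hour. Early points expose differences that a late endpoint can hide.
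6. Quench each aliquot immediately in cold pH 4 buffer, so that its composition reflects the sampling time.
7. Run the HPLC and calculate ATP remaining as 100 × etheno-ATP / total etheno-purines. Dividing by the total corrects for small differences in injection volume.
8. Overlay the fresh and stored curves. Accept the batch if they agree within normal replicate variation, and record a consistently slower decline as lost ATP-degrading activity.

No chelator series is needed for this check. Reports on the calcium effect are mixed, so anyone who later adopts a calcium-free buffer should test it then, using ATP and ADP as separate substrates.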